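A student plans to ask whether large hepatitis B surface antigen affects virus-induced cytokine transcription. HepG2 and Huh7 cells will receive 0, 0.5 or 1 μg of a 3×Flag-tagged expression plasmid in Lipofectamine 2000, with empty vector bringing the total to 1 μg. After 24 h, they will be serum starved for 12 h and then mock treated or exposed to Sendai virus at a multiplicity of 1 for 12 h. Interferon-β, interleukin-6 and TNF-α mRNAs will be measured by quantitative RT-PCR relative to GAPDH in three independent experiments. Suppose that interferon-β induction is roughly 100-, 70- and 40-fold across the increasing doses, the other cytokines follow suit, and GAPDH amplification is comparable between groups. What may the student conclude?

Sendai virus RNA is sensed mainly by RIG-I, which signals through MAVS to activate IRF3 and NF-κB. Together these factors switch on interferon-β, while NF-κB is a major driver of interleukin-6 and TNF-α. The three mRNAs therefore report how strongly the cells respond to infection.

A fall with increasing plasmid could reflect the burden of transfection, but every group receives the same total DNA, so that burden is shared. Comparable GAPDH amplification also argues against extensive cell loss or a shifting reference as the explanation.

The student may conclude that large hepatitis B surface antigen, expressed in these hepatoma cells, dampens Sendai-induced cytokine mRNA accumulation in a dose-dependent manner, provided the trend holds across the three experiments. Interferon-β induction falls by about 30% at 0.5 μg and 60% at 1 μg, so the inhibition is partial. The parallel fall in all three cytokines is consistent with reduced transcription through an effect on a shared step, although these measurements do not identify which step that is.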